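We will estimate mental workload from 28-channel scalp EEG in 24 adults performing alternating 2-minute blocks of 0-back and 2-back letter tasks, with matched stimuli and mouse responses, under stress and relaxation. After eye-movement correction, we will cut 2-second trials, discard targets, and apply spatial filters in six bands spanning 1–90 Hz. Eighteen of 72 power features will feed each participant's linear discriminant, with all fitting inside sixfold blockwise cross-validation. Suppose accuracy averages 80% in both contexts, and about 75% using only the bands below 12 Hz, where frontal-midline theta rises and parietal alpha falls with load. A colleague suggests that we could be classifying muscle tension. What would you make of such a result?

Harder tasks can tighten the jaw and forehead, so muscle activity is worth considering in a classifier reaching 90 Hz. However, muscle power lies mostly above about 20 Hz, and discarding everything above 12 Hz costs only five points, leaving accuracy far above the 50% chance level. Muscle does leak into lower frequencies, but increased tension would add broadband power, mainly at peripheral electrodes. That fits poorly with a midline theta rise accompanied by a parietal alpha fall, which is the expected cortical response to working-memory load. Muscle might supply some of the extra five points, but I would read this result as successful decoding of workload from brain activity in both contexts.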